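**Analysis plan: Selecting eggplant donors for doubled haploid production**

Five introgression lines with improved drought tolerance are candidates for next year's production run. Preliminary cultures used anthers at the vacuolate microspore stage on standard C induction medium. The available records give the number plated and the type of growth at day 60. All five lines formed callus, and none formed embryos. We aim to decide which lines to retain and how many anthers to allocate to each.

Callus-only records can result from the pairing of a genotype with its induction medium, even when staging is correct. They therefore justify neither rejecting a line nor enlarging its culture on that medium.

Each line will first be tested on C medium and on auxin-free, half-strength MS (2.2 g/L with vitamins) containing 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Each combination will have three replicates of 15 anthers, with matched staging and incubation.

The primary outcome will be normal embryos per plated anther, assessed at one month, when direct embryos may already be present, and again at two. Callus will be reported separately. Abnormal structures, albinos and filament growth will not count as embryos. Sectioning, flow cytometry and markers heterozygous in the donor will verify identity and origin.

Responding lines will proceed on their better medium, with anther allocations equal to target embryos divided by pilot yield. Because prior evidence covers only one family, success is not assumed. Differences will be attributed to the whole formulation, since salts, sugar, hormones and gelling agent all change.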